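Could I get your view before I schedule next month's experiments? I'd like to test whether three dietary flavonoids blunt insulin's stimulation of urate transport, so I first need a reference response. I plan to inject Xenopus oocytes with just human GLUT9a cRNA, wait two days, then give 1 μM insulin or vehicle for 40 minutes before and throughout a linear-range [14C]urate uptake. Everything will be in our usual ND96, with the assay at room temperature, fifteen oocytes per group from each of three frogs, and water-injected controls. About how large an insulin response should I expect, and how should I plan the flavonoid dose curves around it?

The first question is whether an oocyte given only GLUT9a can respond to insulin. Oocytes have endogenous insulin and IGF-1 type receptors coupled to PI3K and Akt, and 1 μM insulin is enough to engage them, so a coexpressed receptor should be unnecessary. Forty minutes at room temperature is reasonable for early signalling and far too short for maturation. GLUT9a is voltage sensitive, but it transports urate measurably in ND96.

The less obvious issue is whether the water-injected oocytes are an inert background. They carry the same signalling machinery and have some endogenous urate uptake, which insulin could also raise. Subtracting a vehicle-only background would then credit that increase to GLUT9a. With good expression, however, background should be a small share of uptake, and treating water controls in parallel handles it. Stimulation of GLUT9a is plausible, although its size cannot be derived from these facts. What remains is whether ND96 lets the response appear at all, and only experimental findings, so far sparse, answer that. With the endogenous receptor, GLUT9a responds little or not at all in ND96, yet uptake rises about threefold once the buffer's 2 mM potassium is removed. The planned reference would probably leave the flavonoids nothing measurable to blunt.

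That buffer dependence is better established than its explanation. Potassium removal is thought to enhance insulin signalling, but membrane voltage or a direct effect on the transporter could contribute. Nor does a response in such an artificial medium predict its size in a kidney.

The oocytes should express in ND96 and then be rinsed into potassium-free medium for both insulin pretreatment and uptake. The recipe is 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Vehicle and water-injected controls belong in that same medium, and the first run should confirm that the faster, stimulated uptake is still linear.

Once that reference holds across the three frogs, each flavonoid can be titrated there, with and without insulin at every dose. Both potassium removal and direct flavonoid inhibition can alter basal transport, so blunting should be judged from stimulated minus basal uptake alongside their ratio.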